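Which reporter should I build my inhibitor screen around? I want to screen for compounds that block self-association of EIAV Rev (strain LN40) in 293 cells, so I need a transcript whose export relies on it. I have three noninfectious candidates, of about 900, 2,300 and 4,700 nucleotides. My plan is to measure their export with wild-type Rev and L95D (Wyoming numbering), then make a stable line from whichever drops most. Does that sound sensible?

Rank them with normally localized E109K (LN40 numbering), or with L95D carrying a C-terminal SV40 nuclear localization signal against identically tagged wild type. The signal partly restores localization. Plain L95D mislocalizes in human cells and fails even on the short mat transcript, which tolerates poor multimerization, so you could choose a reporter that misses your inhibitors.

Both alternatives do worse on longer transcripts, but length alone won't pick the winner. Measure cytoplasmic, nuclear and total RNA for all three, including no-Rev controls. Build your line from the candidate whose export deficit most clearly exceeds mat's.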